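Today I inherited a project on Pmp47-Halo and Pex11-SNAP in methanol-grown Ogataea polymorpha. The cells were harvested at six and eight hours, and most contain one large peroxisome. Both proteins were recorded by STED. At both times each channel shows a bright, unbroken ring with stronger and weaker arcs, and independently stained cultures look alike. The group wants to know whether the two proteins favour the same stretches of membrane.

Before correlating anything, I ask whether each profile reflects protein distribution or chance detection. A scarce protein breaks into scattered dots in STED because few molecules are labelled and few photons come from each resolved spot. Observed r is then roughly true r × √(q1 × q2), where each q is the fraction of a channel's variance that is real. For such a protein I would use confocal GFP and reserve Halo and STED for the membrane marker.

Here both rings are bright and unbroken at both times, including the SNAP channel, and the staining is reproducible. Neither partner is sparse. Moving one to confocal would only blur the arcs I want to compare, so I will use the dual STED images as they are.

1. I will check channel registration with multicolour beads and bleed-through with singly labelled cells.
2. I will select peroxisomes focused at their equator and group them by harvest time and diameter.
3. I will trace each membrane in the Pmp47 channel, subtract background and sample both intensities at the same positions, using a constant line width.
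4. I will calculate Pearson's r for each organelle, dividing the covariance of the two profiles by the product of their standard deviations.
5. I will shift one profile around the ring by many offsets and recalculate r. This preserves its patchiness and shows what accidental alignment produces.
6. Where peroxisomes touch, I will compare mean intensities at contacts and on exposed membrane, since two unresolved membranes brighten both channels together.
7. I will report the distribution of r for each culture alongside the intensities and shifted values.

If the unshifted profiles consistently correlate better, including on exposed membrane, I can conclude that the proteins favour the same stretches at the resolution of these STED images.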